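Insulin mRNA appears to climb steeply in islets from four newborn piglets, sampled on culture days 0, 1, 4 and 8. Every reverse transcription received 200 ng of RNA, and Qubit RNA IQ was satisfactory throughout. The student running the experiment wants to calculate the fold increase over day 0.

Only templates unbroken across the amplicon amplify. Each cycle multiplies them by 1 + E, where E is fractional efficiency, so a delay of d cycles means (1 + E)^d times less template, through either lower expression or breakage. Limited evidence suggests that IQ can miss severe breakage, so it needs validation against electrophoresis. Measure each sample's RNA integrity number (RIN) on a Bioanalyzer, and plot IQ and raw reference-gene Ct against it. Until then, assume days 0 and 1 have RIN near 2 to 3. If they fail, compare days 4 and 8, provided both are similarly intact, ideally at RIN 7 or above.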